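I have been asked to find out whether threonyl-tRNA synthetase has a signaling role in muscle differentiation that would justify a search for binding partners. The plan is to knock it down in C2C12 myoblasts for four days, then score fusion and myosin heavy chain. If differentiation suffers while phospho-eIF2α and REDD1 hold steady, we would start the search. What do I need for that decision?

First I need to know whether these cells can still make protein. Steady markers won't settle it: U2OS cells depleted of the glutaminyl enzyme for three days keep both looking normal while losing around 70% of their synthesis. My enzyme and cells differ, but they could hide a similar loss.

On day four I'll label for two hours with [³⁵S]methionine/cysteine in nutrient- and serum-replete medium and count acid-precipitable label. I'll include non-targeting cells and a blank given 100 µM cycloheximide 30 minutes earlier. After normalizing to protein and subtracting the blank, I'll express each knockdown relative to the control.

If synthesis holds, I can skip the inhibitor work. If it drops, I still have to learn whether that is enough to impair fusion. A reasonable test is four days of cycloheximide titrated to the same deficit, with fresh drug and medium daily, backed up by lactimidomycin.

I'll recommend the partner search only if differentiation fails with synthesis intact, or if matched inhibition does not reproduce the failure.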